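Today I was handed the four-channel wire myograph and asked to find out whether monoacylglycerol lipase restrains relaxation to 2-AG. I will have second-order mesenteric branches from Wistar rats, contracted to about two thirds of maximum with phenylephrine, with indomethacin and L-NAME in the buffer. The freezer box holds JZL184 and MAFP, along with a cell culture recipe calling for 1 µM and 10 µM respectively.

I need a contraction that holds until 2-AG relaxes it, and that recipe threatens it. Either inhibitor could lower tension unaided at those concentrations, which I might mistake for potentiation. Topping up the phenylephrine would leave the confound in place.

I will use 300 nM JZL184 or 30 nM MAFP and wait 40 minutes. Since both attach covalently, that is enough to enhance the response, although I cannot assume complete inhibition.

The concentrations at which tone starts to suffer are not well established, so my first run gets no 2-AG. Two channels will receive vehicle, one JZL184 and one MAFP, and I will watch the contractions for as long as a curve would take. Any sag beyond vehicle means I dilute further.

Then I can build cumulative curves from 1 nM to 10 µM 2-AG, expressing each fall in tension as a percentage of the contraction above baseline. I will compare pEC50 values if I get plateaus and areas if I do not. I want both inhibitors to agree, as MAFP hits other hydrolases.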